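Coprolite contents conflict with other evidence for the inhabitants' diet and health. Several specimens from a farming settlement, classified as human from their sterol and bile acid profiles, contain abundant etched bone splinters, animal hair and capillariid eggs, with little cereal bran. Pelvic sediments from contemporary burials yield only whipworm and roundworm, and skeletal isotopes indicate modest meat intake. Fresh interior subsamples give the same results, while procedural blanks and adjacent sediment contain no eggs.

The likeliest explanation is that these coprolites came from dogs. Etched bone splinters, hair and little bran are typical of dog droppings, and even a clear human sterol and bile acid profile does not exclude dogs, possibly because they eat human faeces or share human food. The capillariid eggs could come from the dogs' own infections or pass through from prey and offal. Your repeats and controls make contamination unlikely.

The other possibilities are:

- People occasionally ate small animals whole, or ate infected liver. A stool records a day or two, whereas bone collagen averages years, and eggs merely passing through would rarely appear in burials.
- Pigs produced them while scavenging. This is less likely given the scarce plant matter, and hyodeoxycholic acid in your existing chromatograms would point to it.

The most decisive test is shotgun sequencing of interior material, starting at around five million reads each. Include any bran-rich specimens you plan to interpret, both for comparison and because ordinary-looking pieces can also be canine. Map competitively against human, dog and pig, check for ancient damage, and compare the gut microbiomes, for example with coproID. You need both lines of evidence, since dog DNA alone could mean dog meat. Dominant dog DNA with canine gut microbes indicates a dog, even with some human signal, while human DNA with a human microbiome supports unusual meals.

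Meanwhile, reuse what you already have:

- Look for a chalky, phosphate-rich matrix and tooth-marked bone, both of which favour dogs.
- Identify the hair. Dog hair suggests grooming, while rodent hair and bone suggest prey.
- Measure the eggs and examine their walls. Calodium hepaticum implies passage after eating liver or carcasses, whereas Eucoleus aerophilus would fit a true canine infection.

If DNA fails, classify the specimens as probably canine or of uncertain origin on their contents, and report the conflicting lipids. For now, leave them out of the human diet and health reconstruction, and rely on the pelvic sediments and isotopes, which are securely tied to people.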